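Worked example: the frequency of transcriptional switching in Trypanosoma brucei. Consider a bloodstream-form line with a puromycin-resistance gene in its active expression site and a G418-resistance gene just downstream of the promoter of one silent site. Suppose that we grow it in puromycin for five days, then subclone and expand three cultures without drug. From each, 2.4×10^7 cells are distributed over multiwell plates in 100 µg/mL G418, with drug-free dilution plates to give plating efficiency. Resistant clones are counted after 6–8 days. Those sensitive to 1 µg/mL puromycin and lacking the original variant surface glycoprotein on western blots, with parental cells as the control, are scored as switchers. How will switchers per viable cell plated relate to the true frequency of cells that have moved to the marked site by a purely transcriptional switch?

The obvious reading is that the two frequencies are equal once plating efficiency is allowed for. Growth in puromycin removes earlier switchers, and 100 µg/mL G418 should demand strong expression of the second marker, excluding cells with only weak transcription near the silent promoter. Puromycin sensitivity and loss of the original glycoprotein then seem to show that the old site has been silenced.

However, a gene that has been lost gives the same phenotype as a gene that has been silenced. A cell could delete its active expression site, including the puromycin marker and the original VSG gene, and survive by activating the marked site. Alternatively, a long gene conversion could copy the marked site, including its G418 marker, over the active one. Both cells would be G418 resistant, puromycin sensitive and negative on the western blot. Neither would have switched purely by transcription.

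These alternatives would be negligible only if they were much rarer than transcriptional switches. That cannot be assumed, because switching is itself rare, and expression sites are subtelomeric, highly similar and prone to rearrangement. Expansion without drug also allows cells that lose the puromycin marker to survive. Comparing three cultures will reveal fluctuation caused by early events, but cannot distinguish mechanisms.

To separate them, test each clone by PCR or Southern blot for the puromycin marker and the original VSG gene at the old site. Use pulsed-field gels to confirm that the G418 marker remains on its original chromosome and has not been duplicated. Multiply each culture's measured frequency by the fraction of clones that retain both sites intact.

As scored, the assay therefore measures transcriptional switches plus rearrangements that mimic them. It will tend to overestimate the purely transcriptional frequency, possibly substantially, and only genotyping can establish by how much.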